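A filter with 0.2 µm pores lets roughly a tenth of coastal seawater bacteria through. The escapees are mostly tiny or slender, so a survey of the cells caught on the filter underrepresents those types, however carefully it is analysed.

In a migration assay, cells are counted on the underside of a membrane that they have crossed. Some fall into the well below, and treatments that weaken attachment make more fall. Both methods recover cells according to a property that varies among the things being compared.

**Exercise**

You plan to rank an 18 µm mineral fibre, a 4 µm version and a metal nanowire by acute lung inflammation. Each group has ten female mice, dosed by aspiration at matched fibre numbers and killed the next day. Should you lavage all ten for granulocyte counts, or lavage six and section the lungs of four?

**Solution**

Lavage is another selective collection, and such methods shortchange whichever group is hardest to recover. The washings correspond to the filter's catch, and cells retained in the lung to those in the well. Long mineral fibres can cause severe lesions yet yield modest counts, possibly because congested regions wash out poorly. The evidence is thin, but the worst fibre could rank below the nanowire.

Choose the split, and apply it to vehicle and reference-fibre controls too. At the same time point, fix the four unlavaged sets of lungs in 10% formalin and score coded sections of every lobe. Unlike fallen cells, tissue scores cannot be added to a count, so present both. Report the order where they agree, and mark severe lesions with modest counts as unresolved.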